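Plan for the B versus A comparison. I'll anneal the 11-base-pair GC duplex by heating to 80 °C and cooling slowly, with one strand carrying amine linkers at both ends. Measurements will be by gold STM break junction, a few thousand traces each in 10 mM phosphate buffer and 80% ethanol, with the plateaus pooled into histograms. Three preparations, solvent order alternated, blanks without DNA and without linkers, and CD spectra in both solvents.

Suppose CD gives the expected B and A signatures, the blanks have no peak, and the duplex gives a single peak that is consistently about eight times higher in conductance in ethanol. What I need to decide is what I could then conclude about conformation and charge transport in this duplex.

A break junction measures the whole path through gold, linker, duplex, linker and gold. Each amine binds through its lone pair to an undercoordinated gold atom, which gives a fairly well-defined contact, and the histogram peak is the most probable conductance of that assembly. The contacts strongly affect the absolute value, so could they also produce the difference between solvents?

For that, the same amine-gold bonds would have to transmit about eight times better in ethanol. Solvent can shift the gold's work function and the alignment of molecular levels, but for amine contacts I would expect a modest effect, roughly twofold or less. Protonation in buffer reduces the number of amines able to bind, which mainly changes how often junctions form. Nor would resistive contacts hide the DNA: in tunnelling, contact and bridge transmissions roughly multiply, so a change in the bridge still appears in the ratio. With identical linkers in both solvents, the contacts are an unlikely source of a shift this large.

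The blanks tie the peak to linker-bound DNA. Its consistency over three preparations with alternating solvent order argues against drift or a peculiar tip. CD shows that the duplex adopts the expected form in each solvent, and the B-to-A transition changes rise, slide and base inclination, all of which affect electronic coupling along the stack.

I can conclude that this duplex conducts about eight times better as the A form in 80% ethanol than as the B form in buffer, and that the conformational change, with its accompanying change in hydration, is the most likely cause. I will report both peak positions in units of G₀, their widths, and the ratio for each preparation, describing them as junction conductances for this sequence and linker. That supports using the duplex as a solvent-controlled conductance switch.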